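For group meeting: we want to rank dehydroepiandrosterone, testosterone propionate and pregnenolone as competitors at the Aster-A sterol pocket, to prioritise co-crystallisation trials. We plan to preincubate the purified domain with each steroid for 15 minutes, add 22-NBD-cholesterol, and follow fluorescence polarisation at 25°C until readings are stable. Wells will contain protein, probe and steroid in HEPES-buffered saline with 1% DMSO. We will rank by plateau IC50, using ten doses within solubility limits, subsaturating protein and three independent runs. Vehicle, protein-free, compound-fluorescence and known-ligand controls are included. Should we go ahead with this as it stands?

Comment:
What we need from this assay is an order for three compounds, so the question is whether anything could distort one steroid's IC50 differently from the others. Kinetics could, because a sterol entering a buried pocket may exchange slowly, and fifteen minutes of preincubation gives the competitor a head start. But we are reading until the signal settles, and at equilibrium the order of addition no longer matters. With the same probe concentration and subsaturating protein throughout, plateau IC50s should follow affinity.

Testosterone propionate deserves a look because it is the only ester, and hydrolysis would leave us measuring testosterone. In serum or lysate that would be a real worry. We have purified domain in HEPES-buffered saline at 25°C, with no expected esterase activity, and spontaneous cleavage should be negligible over hours. Nor have we supplied the enzymes or cofactors that would convert pregnenolone or dehydroepiandrosterone.

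Then there is the greasy probe. NBD-cholesterol can aggregate or partition into steroid particles, changing polarisation without any competition at the pocket. Our doses stay within solubility limits, however, and there are no detergent micelles or membranes to soak up the steroids unequally. The protein-free and compound-fluorescence wells address optical artefacts, while the known ligand shows whether the signal is displaceable. These steroids also absorb far below the wavelengths used for NBD, so they should not screen its light.

Finally, all three lack cholesterol's long side chain and may bind weakly, so one might not reach half displacement at its highest soluble dose. We would see that directly and report its IC50 as above that dose. It would still be useful information, since a steroid that struggles to occupy the pocket while dissolved is a poorer prospect for co-crystallisation.

We can be fairly confident that none of these undermines the comparison. We should go ahead as written and send the strongest competitor into trials first, with the three runs showing which differences are real.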